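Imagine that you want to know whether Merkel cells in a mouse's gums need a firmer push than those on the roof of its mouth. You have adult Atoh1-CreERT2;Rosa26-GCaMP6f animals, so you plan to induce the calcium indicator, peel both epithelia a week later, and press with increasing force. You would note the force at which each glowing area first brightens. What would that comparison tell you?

Merkel cells are not the only cells in oral epithelium that answer compression with calcium. And in these two tissues, your cross puts most of its label in other cells. Your thresholds could belong to either kind.

So choose VGLUT3-Cre to drive the indicator. Stain for GFP alongside keratin 8, the mature Merkel marker, and look for about 90% of labeled cells to be positive. Follow single cells. In the gum, admit only clusters, because scattered cells mostly lack keratin 8 yet respond at similar thresholds. Establish identity first, and then compare forces.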